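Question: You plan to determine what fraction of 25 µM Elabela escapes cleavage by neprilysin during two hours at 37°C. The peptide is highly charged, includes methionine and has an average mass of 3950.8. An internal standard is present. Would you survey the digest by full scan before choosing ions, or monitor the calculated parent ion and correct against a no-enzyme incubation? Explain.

Model answer: The second option defines the survivors by one exact property. Any that lose this property vanish from the measurement while remaining in the sample. A sensitive metal stain can similarly leave metal-containing brain tissue blank, probably because it reveals only some chemical forms.

Here the property is mass, which methionine oxidation changes without cutting anything. Almost half the Elabela can end up oxidized, so stability could be badly understated. The no-enzyme correction is unsafe because oxidation may depend on the enzyme preparation.

Survey first, and treat oxidized full-length peptide as uncleaved. Scan the initial and final samples over m/z 300–1200, then monitor every full-length form in each aliquot, checking 659.5, 662.1 and 664.8 at 6+. Sum the areas, normalize to the standard, and divide by the time-zero ratio.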